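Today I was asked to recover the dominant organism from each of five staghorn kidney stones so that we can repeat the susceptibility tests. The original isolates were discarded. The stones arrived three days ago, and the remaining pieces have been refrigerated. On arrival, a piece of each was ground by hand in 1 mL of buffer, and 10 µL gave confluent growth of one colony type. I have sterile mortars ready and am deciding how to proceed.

Colonized stones can yield counts close to the plating limit, which is 100 CFU/mL with this volume. When they do, cells left in coarse fragments can make the difference between growth and none, and brief bead beating is the better preparation. These five, though, already gave confluent growth after hand grinding, so they are far above that limit. Somewhat poorer release will still leave me plenty of colonies, and I only need the dominant organism. I will grind as usual in 1 mL of buffer, streak for isolation and pick well-separated colonies for testing.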